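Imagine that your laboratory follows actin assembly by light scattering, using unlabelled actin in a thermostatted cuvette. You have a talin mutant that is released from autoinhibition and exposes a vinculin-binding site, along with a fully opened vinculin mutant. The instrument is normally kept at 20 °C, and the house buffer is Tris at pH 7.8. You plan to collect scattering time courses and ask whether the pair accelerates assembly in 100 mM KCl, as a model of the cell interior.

Before you reach for the KCl stock, think about what else is in that cuvette. We know from pyrene assays that, at 20 °C and pH 7.8, this pair nucleates strongly in 25 mM KCl and not at all by 75 mM. We also know that it strongly stimulates polymerization in 100 mM KCl at 37 °C and pH 7.0. Nobody knows why the stimulation comes back. But changing the detector doesn't change the chemistry, so salt alone would steer you toward the wrong conclusion.

First, and above all, move temperature, pH and salt together. Make 5 mM Tris at pH 7.0, with 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT, and work at 37 °C. Titrate it warm, because Tris drops in pH as you heat it.

Second, run a set in 25 mM KCl at 20 °C and pH 7.8. That tells you whether your proteins are active and whether your instrument can see the effect.

Third, record four curves in each condition: actin alone, with talin, with vinculin and with both. Compare maximum rates within the set. Actin by itself is faster in the cell-like buffer, so a borrowed baseline would flatter your proteins.

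Fourth, if neither set responds, examine the preparations and their activation. Talin must be released and have a vinculin-binding site exposed, and vinculin needs both head-tail contacts broken.

Fifth, mind what you claim. A bulk signal can reflect elongation or fragmentation, and scattering responds to bundling too. Count filaments by TIRF microscopy before you say nucleation. Measure barbed-end capping separately, since it persists in 100 mM KCl. And before you talk about cells, repeat with profilin, expecting only a small part of the stimulation to remain.

Then decide. If the warm set shows stimulation, make that your working condition. If only the control does, report that you detected activity only in low salt.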